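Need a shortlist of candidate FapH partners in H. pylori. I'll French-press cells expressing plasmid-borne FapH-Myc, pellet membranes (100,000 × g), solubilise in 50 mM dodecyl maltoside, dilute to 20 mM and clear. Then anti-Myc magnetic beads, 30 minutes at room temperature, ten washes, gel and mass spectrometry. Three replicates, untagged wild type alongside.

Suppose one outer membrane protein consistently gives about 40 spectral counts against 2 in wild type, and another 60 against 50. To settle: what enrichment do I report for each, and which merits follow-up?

The relevant comparison is each protein's recovery with tagged FapH against its recovery from the untagged strain. The first gives 40/2, or about 20-fold, and the second gives 60/50, or 1.2-fold. The second protein's higher count mostly reflects material recovered without any tagged bait.

Nonspecific sticking to beads or antibody is the obvious concern with abundant outer membrane proteins, but the untagged control measures it directly. It readily explains the second protein. To explain the first, background would have to rise about twentyfold in the tagged strain in all three replicates. A general difference in loading or washing is unlikely to do that while leaving the second protein almost unchanged.

A subtler possibility is that FapH carries down neighbours in a shared micelle or incompletely dissolved membrane fragment, which the untagged control would miss. Outer membranes can resist mild detergents, so this cannot be excluded. However, 50 mM dodecyl maltoside is about 2.5%, and even 20 mM is roughly a hundred times its critical micelle concentration. Together with clearing and ten washes, this makes wholesale membrane carryover less likely. Such carryover should also enrich many abundant outer membrane proteins together, and the second protein gives no sign of that. The remaining possibility of indirect association is normal for a candidate list.

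The values to report are approximately 20-fold for the first protein and 1.2-fold for the second, with the raw counts alongside. The first ratio is approximate because its denominator is so small: a background of one or three counts would make it 40-fold or 13-fold, without changing the decision. The first protein merits follow-up as a candidate FapH-associated protein, for example by reciprocal pull-down at native expression, although direct binding is not yet shown. The second should be treated as background and left off the shortlist.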